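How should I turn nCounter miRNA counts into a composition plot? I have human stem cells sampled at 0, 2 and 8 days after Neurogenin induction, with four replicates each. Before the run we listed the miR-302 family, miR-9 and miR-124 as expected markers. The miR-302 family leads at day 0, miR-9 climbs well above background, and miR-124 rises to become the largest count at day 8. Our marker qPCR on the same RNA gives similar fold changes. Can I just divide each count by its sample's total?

Yes, that is the right calculation for your data.

It goes wrong when an abundant miRNA is missing from the total. The human v1 kit, for instance, can fail to register miR-124 in induced neurons, although the evidence is limited and does not establish the same gap in other versions. When that happens, all the other shares are inflated, and the missing counts have to be estimated from qPCR ratios to miRNAs that both platforms measure well.

Your miR-124, however, is the largest count at day 8 and follows its qPCR trend. Your other expected markers also appear where they should. The panel is tracking them, so you can use the counts as measured.

1. Review the usual lane quality flags and confirm that the positive controls behave normally.

2. Normalize to the positive controls. Use the negative controls to set background, and apply one background rule to all twelve samples.

3. Sum the endogenous miRNA counts within each sample. Leave control probes, spike-ins and housekeeping mRNAs out of the sum.

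4. Calculate each percentage as 100 × miRNA count / sample total.

5. Average the percentages over the four replicates at each time point, and report their spread.

6. Draw a stacked bar for each day. Show the leading miRNAs in consistent colors and pool the remainder as "other", so that every bar reaches 100%.

Label the axis as the percentage of panel miRNA counts and give the kit version in the legend. Probes differ in efficiency, so these values approximate molecular proportions. When describing trends, remember that a miRNA's share can shrink simply because another has grown. Your existing qPCR results can go beside the plot as support for the marker trends.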